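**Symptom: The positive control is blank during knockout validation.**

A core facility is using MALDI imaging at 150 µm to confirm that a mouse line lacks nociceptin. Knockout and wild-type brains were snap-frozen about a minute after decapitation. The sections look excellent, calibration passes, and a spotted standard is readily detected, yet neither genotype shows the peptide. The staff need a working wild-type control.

**Likely cause:** Tissue peptidases, which freezing does not destroy, have degraded the nociceptin. A blank image cannot establish absence.

**Fix:** Collect both genotypes again. No more than a minute after decapitation, start each unfrozen brain on a conductive stabilizer's structure-preserving cycle at 95 °C. Freeze only once the cycle ends. Accept slight flattening and small voids at this pixel size.

**Check:** Other intact peptides should often brighten severalfold as their fragments fade. This guidance comes from rats, so confirm that nociceptin appears in wild-type mice before judging the knockouts.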